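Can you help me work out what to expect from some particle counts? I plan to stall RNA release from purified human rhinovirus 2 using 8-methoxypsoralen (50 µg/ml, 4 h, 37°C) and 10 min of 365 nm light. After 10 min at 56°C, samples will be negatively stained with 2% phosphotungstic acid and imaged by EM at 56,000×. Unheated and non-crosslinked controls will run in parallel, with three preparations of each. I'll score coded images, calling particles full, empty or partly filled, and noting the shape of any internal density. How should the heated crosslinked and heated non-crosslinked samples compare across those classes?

Heating rhinovirus 2 to 56°C expands the capsid and lets its RNA thread out through a narrow opening, which requires base-paired regions to unwind. Psoralen enters the capsid during the long incubation and, on irradiation, covalently joins paired strands. Release can then begin but should stall when a crosslinked structure reaches the opening. In negative stain, intact virions exclude stain and look bright, empty shells have dark centres, and stalled particles should show stain surrounding some remaining material.

One concern is that phosphotungstate and drying could create internal shapes, including rods, through uneven filling or shell collapse. To explain a difference between the heated samples, however, this would have to occur much more often in the crosslinked one, although both receive the same heat and stain. Variation between grids is unlikely to do that consistently across three coded preparations, and the unheated crosslinked control will reveal any effect of psoralen and light alone. Staining may alter the outline of retained RNA, so a rod's exact shape would need cryo-EM confirmation, but this should not overturn the comparison.

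Incomplete conversion could also narrow the contrast. Some untreated particles may still be releasing RNA at ten minutes, while lightly crosslinked ones may empty completely. These effects should produce mixed populations without reversing the trend.

The heated non-crosslinked sample should therefore be mostly empty, with a minority of full or partly filled particles. The heated crosslinked sample should have markedly fewer empty shells and many more partly filled ones, with residual density that may look condensed, off-centre or rod-like. It may also retain somewhat more apparently full particles where release stalled early. Both unheated samples should be predominantly full. The exact percentages will depend on crosslinking efficiency, but enrichment of the partly filled class is the expected sign of stalled release.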